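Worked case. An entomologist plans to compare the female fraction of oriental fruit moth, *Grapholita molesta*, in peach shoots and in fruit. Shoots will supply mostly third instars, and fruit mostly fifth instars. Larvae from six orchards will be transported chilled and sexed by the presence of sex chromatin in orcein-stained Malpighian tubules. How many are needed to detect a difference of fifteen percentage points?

The groups differ in age as well as in the factor of interest, and both are classified by one visible sign. If that sign is harder to see at one age, unequal detection will resemble a biological difference. Replication only makes the false difference more convincing.

In *G. molesta*, the female's W body is clear in third instars but relatively small in fifth. Whether scorers would overlook it needs checking. If they did, fruit would wrongly appear to hold fewer females. The concern is reasonable because in the related *Lobesia botrana*, a body that is clear in third instars can be altogether absent from large fifth-instar nuclei, so that a well-stained negative does not establish a male.

The usual calculation gives roughly 175 larvae per group, for 80% power at the 5% level, before allowing for orchard effects. It assumes correct sexing. The entomologist should therefore first score coded slides from independently sexed larvae of each stage, examining many nuclei and accepting even a small, consistent body. Absence may be read as male only at a stage where known females reliably score positive. Until that is shown, every fifth instar should be sexed by its testes or ovaries during dissection, with unresolved animals retained in the total as undetermined.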